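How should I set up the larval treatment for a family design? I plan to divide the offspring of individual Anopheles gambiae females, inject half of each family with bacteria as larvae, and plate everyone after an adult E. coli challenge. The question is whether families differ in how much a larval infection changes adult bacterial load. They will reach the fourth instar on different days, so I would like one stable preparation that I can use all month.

The drop in adult load that you want to compare depends heavily on what the larva receives. In Anopheles gambiae, it is roughly 60–80% with live E. coli and close to nothing with heat-killed E. coli. A heated batch is the obvious stable stock, but it could make your families look alike simply because none of them responds.

Grow live laboratory E. coli in LB for each injection day. Put 69 nL, about 34,000 colony-forming units, into the mesothorax of early fourth instars, and divide the remaining siblings between broth injection and no treatment. Challenge five-day-old adults in the thorax with live E. coli, plate them after 24 hours, and compare treatments within each family and sex. Include heated cells only as an extra comparison, if you have siblings to spare.

Undegradable microspheres keep well and reduce loads by about 60%, but they would rank your families by their response to particles. Your question concerns infection, so schedule a live culture for every session.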